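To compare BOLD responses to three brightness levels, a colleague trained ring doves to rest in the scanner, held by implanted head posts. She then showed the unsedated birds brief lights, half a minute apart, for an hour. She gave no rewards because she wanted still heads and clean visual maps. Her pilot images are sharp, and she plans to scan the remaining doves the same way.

Those still doves may be asleep, so her brightness curve could partly reflect closed eyelids. She should withhold water overnight, if approved for this species, and offer an identical small sip during every light. Firm head fixation should keep drinking motion negligible. She can manage reward activity by recording jaw movements and analyzing the entopallium, while acknowledging that responses include water's contribution. This advice comes from practical experience with pigeons, so she should first verify eye opening on video and check head displacement while her doves drink.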